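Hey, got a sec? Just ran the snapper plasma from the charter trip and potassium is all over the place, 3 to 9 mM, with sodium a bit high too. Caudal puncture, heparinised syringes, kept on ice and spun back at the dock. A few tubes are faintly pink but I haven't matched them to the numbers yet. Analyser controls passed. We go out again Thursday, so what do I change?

The main changes are to bleed each fish straight after a short fight and spin the blood on the boat. Capture stress is my first bet, because hard exercise raises both potassium and sodium. Haemolysis and leakage from red cells sitting on ice probably add to the highest potassium values, but wouldn't raise sodium. Rested fish are usually around 3 to 5 mM.

Match the tubes to the numbers today. If the pink ones are highest, suspect haemolysis. If the earliest fish are highest, suspect storage, since cells can leak potassium without colouring the plasma. If potassium tracks sodium, or lactate if you can measure it, that points to capture.

For Thursday:

1. Use heavy tackle, fish shallower where you can, and bleed within two or three minutes of hooking. Record depth, fight time and time to bleeding.
2. Use a 21 or 22G needle with gentle suction, and flag any draw that needed probing, because damaged muscle releases potassium. Remove the needle before emptying the syringe and mix by inversion.
3. Wipe the skin dry and use dry lithium heparin, since seawater and sodium heparin both add sodium.
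4. Borrow a battery minicentrifuge and spin within ten minutes, at about 2,000 g for five minutes. Transfer the plasma to tightly capped tubes on ice, staying well clear of the cells.
5. Split the blood from five or six fish, spinning half immediately and half at the dock. That shows how much the delay affected your first batch.

If you can't spin aboard, keep the tubes cool on a towel above the ice so they can't freeze, and keep the delay short and consistent. If clean, promptly spun samples still run high, treat them as real post-capture values, as true resting levels may need recovered, cannulated fish.

From the first trip, I'd drop potassium for the pink tubes and treat the rest as provisional until you've seen the split samples.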